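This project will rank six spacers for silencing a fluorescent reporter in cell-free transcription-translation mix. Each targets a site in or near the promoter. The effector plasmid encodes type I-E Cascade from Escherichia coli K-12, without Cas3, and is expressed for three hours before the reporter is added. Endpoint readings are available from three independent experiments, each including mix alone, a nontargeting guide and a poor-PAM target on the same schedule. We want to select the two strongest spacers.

The usual analysis takes repression after pre-expression as a measure of activity, and its flaw is that a head start can make a working type III-A Csm complex appear inactive. Screens of Csm should therefore begin with all plasmids added together and include targets early in the transcript. Our effector, however, is Cascade, which blocks transcription by remaining bound to DNA and represses more strongly after pre-expression. We will keep the schedule and analyze the existing readings as usual.

For each spacer in each experiment, we will calculate relative expression as (targeting − blank)/(nontargeting − blank), where the blank is mix alone. We will report the mean and spread of the three values, compare conditions with Welch's t-test, and select the two lowest means. Spacers that cannot be clearly separated will be reported as such.

The poor-PAM result will appear beside the ranking, because extra assembly time can also bring out repression at weakly recognized sites. No repeat with simultaneous addition is needed, and our conclusions will apply to this cell-free format.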